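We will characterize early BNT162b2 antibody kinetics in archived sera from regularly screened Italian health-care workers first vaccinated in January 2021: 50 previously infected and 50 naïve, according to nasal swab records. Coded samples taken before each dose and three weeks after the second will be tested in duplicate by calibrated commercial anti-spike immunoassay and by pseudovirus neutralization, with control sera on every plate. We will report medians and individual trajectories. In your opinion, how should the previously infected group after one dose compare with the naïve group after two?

The antibody in these groups comes from different starting points. After infection, one dose recalls memory B cells that have matured for weeks to months, whereas naïve people need the second dose for a comparable recall. Both of your comparison samples fall about three weeks after that boost. Swabs could miss some infections, but regular screening should leave too few to shift the naïve median much, and baseline sera will reveal most of them.

From blood to archive, little is lost. Cells and mucosal antibody are left behind, but circulating IgG stays in the serum and tolerates freezing well. Storage would need to cause large, unequal losses to distort the comparison, which is unlikely for samples collected weeks apart.

At measurement, antibody above the immunoassay's ceiling goes uncounted. This could affect many boosted sera and make the groups look identical, so dilute them into range and extend neutralization series past the endpoint. Neutralization counts only the antibody that blocks entry, so it need not track binding exactly.

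I expect the previously infected group after one dose to match or exceed the naïve group after two, with binding medians of the same order and neutralization similar or higher, perhaps by roughly a few-fold. Their trajectories should rise steeply after dose one and gain little from dose two. Naïve participants should rise modestly at first, then roughly tenfold or more after dose two. Individual values will overlap, especially for previously infected people who were seronegative at baseline.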